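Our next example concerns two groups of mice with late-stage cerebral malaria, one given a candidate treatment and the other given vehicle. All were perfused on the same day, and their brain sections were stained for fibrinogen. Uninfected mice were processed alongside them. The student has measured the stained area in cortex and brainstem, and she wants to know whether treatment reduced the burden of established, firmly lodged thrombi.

Should the perfusion worry us? Think about when it causes trouble. The earliest coagula drift, stick briefly and dissolve, so a flush probably removes them. Anyone who dates the start of clotting from perfused sections is therefore liable to get an answer that is too late. That job needs live imaging or unperfused tissue.

But look at what she is measuring. Firmly lodged thrombi are exactly the material that stays behind. For her, the flush is useful, because it clears the plasma fibrinogen that would otherwise stain in open vessels.

She should go ahead as usual. She sets a threshold on the uninfected sections, applies it unchanged to every image, and divides the positive area by the tissue area examined. She averages sections to get one value per region for each mouse, since the animal is the replicate. Then she compares treatment with vehicle and reports the difference in established deposits, with its confidence interval. The slides she already has can answer her question, and she needs no additional animals.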